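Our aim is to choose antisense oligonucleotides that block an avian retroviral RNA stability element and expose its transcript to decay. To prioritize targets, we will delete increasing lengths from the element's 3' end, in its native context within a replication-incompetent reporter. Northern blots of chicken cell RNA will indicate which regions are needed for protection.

The natural first choice is to target whichever stretch lowers RNA levels when deleted. That can select dispensable RNA, because there is a retroviral element in which several successive 3' deletions impair protection and larger ones restore it.

We will therefore add two or three deletions past the inactive ones, with one eliminating the adjoining predicted structure entirely. Replicate blots will include complete-element and empty controls. The shortest protective construct will define the core's 3' edge, and our first oligonucleotides will be tiled upstream of that edge and tested for blocking.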